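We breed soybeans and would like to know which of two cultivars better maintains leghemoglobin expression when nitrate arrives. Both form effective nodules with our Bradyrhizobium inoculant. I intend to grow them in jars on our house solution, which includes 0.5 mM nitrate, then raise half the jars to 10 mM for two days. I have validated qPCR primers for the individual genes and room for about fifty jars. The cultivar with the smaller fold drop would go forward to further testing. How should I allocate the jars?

Start the jars on nitrogen-free solution at inoculation and let the nodules supply the plants. Your house solution could repress leghemoglobin before the treatment begins. A very sensitive cultivar would then have less left to lose, and its small drop could pass for tolerance.

Give each cultivar four groups of six jars. For the last two days of week four, supply no addition, 0.5 mM KNO₃, 10 mM KNO₃ or 10 mM KCl. Harvest at one age, normalize each gene to two stable references and check that KCl resembles no addition. Rank the cultivars by their drop from their own nitrate-free controls.

For each cultivar and gene, also find f = 1 − (expression at 0.5 mM / expression at 0 mM). With the same treated endpoint, a low-nitrate baseline multiplies the fold repression by (1 − f).

In Lotus, f can be around one half after two days, but soybean may differ, so rely on your own values. Measure fixation separately before calling either cultivar tolerant, because transcripts cannot establish that.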